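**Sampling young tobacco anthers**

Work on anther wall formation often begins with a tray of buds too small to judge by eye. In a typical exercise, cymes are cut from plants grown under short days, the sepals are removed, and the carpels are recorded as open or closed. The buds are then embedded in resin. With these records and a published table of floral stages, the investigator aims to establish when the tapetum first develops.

Score anthers and carpels separately in sections of the same bud. Record inner tapetum, outer tapetum and carpel fusion, then plot each against pistil length, measured in sections below 3 mm. Read tapetal onset from that plot.

Open carpels cannot identify an anther stage because closure takes too long. Although the table lists them before the tapetum, the inner tapetum arises about two days before fusion under short days. This interval is approximate and comes from one cultivar, so establish the order in your own plants, retaining buds that straddle stages.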